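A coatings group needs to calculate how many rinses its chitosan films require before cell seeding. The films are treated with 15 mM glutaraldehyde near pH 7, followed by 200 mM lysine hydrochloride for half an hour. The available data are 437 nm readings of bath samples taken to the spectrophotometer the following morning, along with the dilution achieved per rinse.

A calculation from those readings could underestimate the rinses, because the samples kept reacting overnight.

If color tracks product, A(t) = A∞X(t), so the apparently unconverted fraction at rinsing is 1 − A(30 min)/A∞, with A∞ the shared high-dose plateau. Excess lysine fixes that plateau, whereas speed reflects both amine and its accompanying salt. Thus 200 mM may trail 50 mM.

Measure this fraction across 20–200 mM, testing salt with 50 mM plus 150 mM NaCl. Choose the minimum, then base rinses on directly assayed aldehyde, because color misses some adducts.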